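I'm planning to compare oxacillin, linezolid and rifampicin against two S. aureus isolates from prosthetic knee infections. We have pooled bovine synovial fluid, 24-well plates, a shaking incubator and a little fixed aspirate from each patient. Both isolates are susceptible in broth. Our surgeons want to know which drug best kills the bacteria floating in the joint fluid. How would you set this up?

Decide what aggregate size you want to treat, and let that set the dosing time. Adding drug at inoculation, as you would in broth, models prophylaxis. Established infections can contain microscopic aggregates or visible clumps, and efficacy may depend on which you test.

Look over each whole aspirate for clumps, then stain with SYTO 9 and measure widest spans by confocal microscopy. Failing that, use 5–30 µm as your microscopic target, although its clinical basis is thin.

Inoculate at 10^5 CFU/ml and shake at 37°C and 200 rpm. Expect that size at about six hours and visible clumps by about nine. Other groups get mixed results, so run an imaging pilot for both isolates in your plates and fluid lot.

Dose separate plates at each stage with an equal volume of double-strength antibiotic in synovial fluid. Count at dosing and after 24 hours, first dispersing with five minutes of bath sonication and 30 minutes of proteinase K (100 µg/ml, 37°C). Give the surgeons the concentration achieving 99.9% killing for each size, noting that neither covers biofilm on the implant.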